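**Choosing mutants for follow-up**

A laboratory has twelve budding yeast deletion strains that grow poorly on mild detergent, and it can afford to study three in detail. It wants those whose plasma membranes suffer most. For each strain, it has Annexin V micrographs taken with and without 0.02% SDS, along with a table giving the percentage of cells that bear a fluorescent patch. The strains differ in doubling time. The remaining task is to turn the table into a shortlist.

A ranking from this table may reflect division history. Bud scars expose phosphatidylserine without any injury, so a culture rich in mothers can score high. Subtracting untreated values fails when detergent shifts that proportion or wounds cells that already stain.

Repeat the imaging with Calcofluor white after Annexin V, covering the full depth of each cell. Disregard patches on chitin rings, which are scars. Retain those on compact chitin spots, which form at wounds. Compute 100 × (cells with a non-scar patch) / (cells scored), listing lysed or uniformly bright cells separately, and rank strains by the increase over their own mock. Scar labeling has not been widely documented, so inspect every strain's mock for it.

Before choosing, expose undigested cells to DAPI for 15 minutes with no addition, SDS, 20 mM EGTA, or both. Wounds apparently reseal too fast for most to admit dye unless calcium is chelated. High uptake confined to the combination suggests injury with working repair. Because EGTA may sensitize cells, that value should not be ranked as an exact wounding rate.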